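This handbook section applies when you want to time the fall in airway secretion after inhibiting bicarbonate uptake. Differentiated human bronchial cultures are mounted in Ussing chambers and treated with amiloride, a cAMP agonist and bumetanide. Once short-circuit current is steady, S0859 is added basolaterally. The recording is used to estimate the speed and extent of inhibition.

1. Record S0859 and vehicle responses in matched inserts pretreated with CFTRinh-172. This exposes a small, temporary rise that would otherwise mask early inhibition and bias your fit. Its sensitivity to CaCCinh-A01 suggests calcium-activated chloride channels, although the evidence is only pharmacological. Note its duration and where current settles. If it matches vehicle, skip step 2.

2. Remove the rise in one of three ways. Exclude its duration from the fit. Alternatively, pretreat apically with the lowest CaCCinh-A01 dose that demonstrably abolishes it, omitting the blocker if suppression fails or cAMP-stimulated current falls, since it can inhibit CFTR. Or subtract the baseline-corrected control, but only when it returns to baseline. In some preparations S0859 reduces current without CFTR, and subtraction would discard that inhibition.

3. Fit I(t) = I∞ + A·exp(−t/τ) after mixing, with plateau I∞ and amplitude A. Call τ apparent, because it includes drug access.

4. Refit from a later point, because leftover rise makes τ shift. Report only plateau inhibition if an unsuppressed rise covers most of the decline.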